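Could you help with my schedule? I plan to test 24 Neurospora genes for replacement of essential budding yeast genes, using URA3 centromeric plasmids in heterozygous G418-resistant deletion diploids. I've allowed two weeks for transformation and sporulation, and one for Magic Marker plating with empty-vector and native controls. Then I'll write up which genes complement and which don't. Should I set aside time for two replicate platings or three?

Before choosing, consider that all your replicates would judge failure by resemblance to a blank. Repetition reduces chance error, but a faint signal buried in background can stay buried each time. A Neurospora gene supporting slow growth could look like empty vector on all three plates and be published as unable to substitute.

Haploid-selection plating can overlook something like a third of real complementation, sometimes even by yeast's own gene. Background colonies probably hide some partial rescue. The estimate is rough and experience differs between labs, so find out what happens in yours.

Spend the spare time dissecting tetrads from every negative or ambiguous construct, even where the native control worked. Book the microscope for twelve or more genes, each with both controls. At twenty tetrads per strain, that is at least 720 tetrads, and you should continue until each strain yields about fifteen plasmid-bearing wild-type spores.

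Allow each batch a week on nonselective medium, then a few days for replica plates. Small or third survivors count as rescue when they are G418-resistant, grow without uracil and die on 5-FOA. Schedule the writing after those plates are read.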